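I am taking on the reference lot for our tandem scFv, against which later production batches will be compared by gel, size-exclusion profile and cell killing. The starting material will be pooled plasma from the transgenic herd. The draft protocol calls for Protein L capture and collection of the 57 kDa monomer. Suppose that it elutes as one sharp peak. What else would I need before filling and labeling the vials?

The detail that matters is Protein L being used on bovine plasma. Charts show no binding of bovine immunoglobulin, yet this capture brings bovine IgG, albumin–product complexes and kappa chain. A kappa species of about 50 kDa on nonreducing gels accompanies the monomer through size exclusion, so a sharp peak could put a false purity claim into every later comparison.

I'll add Protein G to the protocol. The plasma gets precipitated with 50% saturated ammonium sulfate, and the pellet is redissolved in phosphate-buffered saline for Protein L capture. I'll elute with acid, neutralize and exchange into phosphate-buffered saline, pH 7.2. Then I'll collect the Protein G flow-through, which carries the product and leaves most IgG behind. Superdex 200 follows to lower the albumin.

Some kappa chain will still be in the vials. Its effect on potency isn't established, so I'll file a nonreducing gel alongside the killing data. I'll label the lot as monomer with residual bovine kappa chain and require the same purification for every batch compared with it.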